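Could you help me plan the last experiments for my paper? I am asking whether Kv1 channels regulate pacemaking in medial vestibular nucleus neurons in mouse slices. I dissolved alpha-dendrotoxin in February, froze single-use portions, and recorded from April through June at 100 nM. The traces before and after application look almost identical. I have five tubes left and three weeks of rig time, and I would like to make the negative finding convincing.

Spend your first tube on a cell that is known to respond. Using the same reservoir and tubing, apply 100 nM to Purkinje cells with inhibition intact and look for increased spontaneous inhibitory currents. Frozen dendrotoxin may lose potency within weeks, even in single-use portions, so your unchanged traces could reflect weak block. More vestibular recordings with that stock would not settle the matter.

Then proceed as follows.

1. If the control responds, it supports your existing data. If it fails, you cannot date the loss, so repeat with fresh toxin and verify that batch too.
2. Plot each existing effect against stock age. A downward trend suggests decay, but a flat line means little because you began with old stock.
3. For new work, log the dissolution date and the age at each recording, set exclusions beforehand, and finish within about four weeks. This is a precaution without a decay curve behind it, so give your control more weight than the calendar.
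4. Block fast synaptic transmission in the vestibular recordings, since the toxin also changes transmitter release. Measure spontaneous rate with no injected current.
5. Restore the control interspike voltage with steady current before comparing spikes. Depolarization inactivates sodium channels and can mask a threshold drop, which may be just 1.5 to 4 mV.
6. Align at least 50 spikes per condition at their peaks, average them, and take threshold where dV/dt reaches 10 V/s.
7. Deliver increasing one-second steps and find the maximum sustained rate over the final 200 ms. It can decrease even when pacemaking accelerates.
8. Examine cells individually, because opposing changes in spike width or interspike voltage can average to zero.

Your paper can claim a minor role in somatic firing if the toxin proves active and the confidence intervals exclude meaningful changes. Otherwise, present the measurements and stock ages as inconclusive.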